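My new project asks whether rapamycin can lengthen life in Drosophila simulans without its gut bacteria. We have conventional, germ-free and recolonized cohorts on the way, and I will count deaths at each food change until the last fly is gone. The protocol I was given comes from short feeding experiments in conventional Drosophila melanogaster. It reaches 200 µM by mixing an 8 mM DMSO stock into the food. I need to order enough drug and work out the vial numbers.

Working backward, 200 µM from an 8 mM stock puts 2.5% DMSO in the food. That much can kill germ-free melanogaster within days while sparing conventional flies. If simulans behaves similarly, solvent deaths could bury any benefit, and I might conclude that rapamycin needs bacteria to work. Untreated vials would reveal the damage, but months of work would still yield no answer.

The main change is to cut DMSO tenfold before starting. At 0.25%, the stock must be 200 µM divided by 0.0025, or 80 mM, with 250 µL going into each 100 mL of food. I will confirm complete dissolution before filter sterilization. If solids remain, I will reduce the highest dose, mix the drug directly into food, or validate a different solvent. Any increase in DMSO has to pass a germ-free test first.

I cannot assume 0.25% is harmless. The evidence comes from one fly strain, the mechanism is unknown, and I am changing species. My pilot will follow germ-free simulans on our diet with and without vehicle, ideally for their whole lives. I will track each sex separately, as lethal concentrations of chemicals can differ roughly twofold and either sex may be the more sensitive.

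For vial numbers, I need three microbial conditions, two sexes and at least three foods: solvent-free, vehicle and drug. That makes eighteen groups before replication. Recolonized flies keep both controls, since returning bacteria can leave survival on vehicle worse than it is without them. Conventional flies run alongside at the same reduced DMSO, as will any extra doses.

At analysis, the vehicle curve must follow the solvent-free curve within every condition. Otherwise I lower the solvent and start again. Only then will I estimate rapamycin's lifespan effect against each matching vehicle group and ask whether that effect depends on bacteria.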